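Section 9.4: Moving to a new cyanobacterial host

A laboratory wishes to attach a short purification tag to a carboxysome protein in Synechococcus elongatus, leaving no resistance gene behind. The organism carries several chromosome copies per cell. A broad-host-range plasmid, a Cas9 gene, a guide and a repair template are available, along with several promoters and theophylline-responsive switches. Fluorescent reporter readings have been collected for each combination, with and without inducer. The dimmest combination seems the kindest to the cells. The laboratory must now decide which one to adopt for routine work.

An inducible nuclease must satisfy two conditions. Uninduced expression must be low enough for transformants to survive, and induced expression must be high enough to eliminate every unedited chromosome. Choosing the dimmest construct ignores the second condition and may not even meet the first. Riboswitch C, for example, is both weak and leaky.

Start from a strong promoter paired with a tight switch. In Synechocystis PCC 6803, Ptrc with riboswitch B works, whereas PconII designs reportedly edit poorly. The evidence covers few loci, so a new host requires its own comparison.

1. Join Ptrc, its 5′ untranslated region, the constant region, riboswitch B and untagged Cas9, in that order. Copy the leader as well as the promoter, because their contributions have not been separated. LacI and IPTG are unnecessary.
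2. Prepare alternatives, such as the higher-output but leakier riboswitch E* behind a weakened Ptrc, and a control that expresses no Cas9.
3. Give each the same guide and a donor with arms of about 350 bp. The edit must disrupt the guide's target.
4. Add PnrsB driving LVA-tagged MazF for later plasmid removal. The tag limits premature toxicity. Synechocystis supplies the nickel regulators from its chromosome, so another host may need them provided.
5. Select without inducer. Far fewer transformants than the control suggests leak.
6. Adjust three fresh colonies separately to OD730 0.2. Plate fivefold dilutions with and without 0.25 mM theophylline. Little killing suggests weak cutting or escape mutations.
7. After 10–14 days, genotype green, unbleached colonies for loss of the wild-type allele. Restreak mixed colonies on inducer.
8. Calculate yield as the fraction surviving induction multiplied by the fraction of survivors edited. Adopt the best-yielding design that also transforms well.
9. Plate edited clones on nickel without antibiotic and confirm plasmid loss.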